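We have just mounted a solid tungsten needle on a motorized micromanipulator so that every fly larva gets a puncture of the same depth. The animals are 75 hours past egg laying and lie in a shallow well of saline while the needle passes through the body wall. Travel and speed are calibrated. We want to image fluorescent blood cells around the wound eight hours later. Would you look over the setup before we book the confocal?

Replace the saline with enough mineral oil to cover the entry point. Precise travel does not remove the larva's internal pressure, which regularly drives gut and fat body through a hole made in aqueous buffer. Oil helps them stay inside.

Aim laterally at abdominal segment 7 or 8, withdraw, and rest the animals on ice, still in oil, for ten minutes. Then give them fresh food until imaging.

Support for this is qualitative, so score extrusion and overnight survival on your rig before booking.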